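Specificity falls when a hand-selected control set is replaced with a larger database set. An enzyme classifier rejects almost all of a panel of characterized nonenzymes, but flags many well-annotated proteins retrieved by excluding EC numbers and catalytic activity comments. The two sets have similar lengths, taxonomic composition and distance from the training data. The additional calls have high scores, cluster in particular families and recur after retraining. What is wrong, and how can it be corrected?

Most likely, many of the flagged negatives are real enzymes. Even well-annotated proteins can lack both an EC number and a catalytic activity comment, including some helicases, GTPases, peptidases and transferases of unknown substrate. That would explain confident, repeatable calls concentrated in families.

The next possibility is that these are inactive relatives of enzymes, which retain the fold your classifier recognizes. Failing that, they may be nonenzyme families poorly represented in both training and your panel.

To distinguish these, grade all negatives from current annotations, blind to score, watching for inhibitors, pseudoenzymes and noncatalytic subunits with enzyme-like names:

- Enzyme: an EC number, reaction, or GO catalytic activity (GO:0003824) or its descendants.
- Likely enzyme: only name, family or tentative evidence.
- Nonenzyme: a recognized noncatalytic function and no catalytic evidence.
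- Uncertain: insufficient or conflicting evidence.

Compare mean scores and fractions flagged across grades. Enrichment in the enzyme grades points to wrong labels, while calls on supported nonenzymes are probably true errors.

Annotations inferred from homology can share your classifier's mistakes, so inspect five to ten proteins from each of the most frequently flagged families, checking InterPro domains, catalytic residues and the literature. An enzyme fold with lost catalytic residues suggests a pseudoenzyme, while an unrelated fold with an established noncatalytic role suggests a gap in training.

For wrong labels, rebuild the negatives from supported nonenzymes. Apply that rule regardless of score, including to the training data, since removing only flagged proteins inflates specificity. For true errors, add verified examples as hard negatives, retrain and test on held-out clusters.

Beside the original specificity, report it for supported nonenzymes with and without the uncertain group, since supported cases may be easier.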